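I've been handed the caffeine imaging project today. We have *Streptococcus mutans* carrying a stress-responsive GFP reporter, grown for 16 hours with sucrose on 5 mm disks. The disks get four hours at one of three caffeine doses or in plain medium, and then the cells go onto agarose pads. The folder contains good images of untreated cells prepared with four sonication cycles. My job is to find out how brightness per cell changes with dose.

A rushed dose curve could understate induction. Caffeine can make these biofilms withstand sonication within my four-hour window, apparently by inducing GbpC, a lectin that anchors cells to glucan already present. Slower growth would not prevent that. Four cycles would probably leave lumps, my segmentation would reject them, and I might lose exactly the cells that responded most. That last bias is an inference, but I can look for the lumps myself.

So I need the most stubborn dose to set the routine. I'll take pilot disks from all four groups through 4, 8, 12 and 16 cycles. In three or more brightfield views each, I'll score the share of total cell area in objects larger than pairs, knowing that area undercounts thick clumps.

My first guess is twelve cycles, 10 seconds on and 10 off, at full amplitude in the ice-cold cup horn, with each disk in 750 µl of buffered saline. Every group will get the shortest routine that makes all scores similarly low, provided control cells keep their fluorescence and viability.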